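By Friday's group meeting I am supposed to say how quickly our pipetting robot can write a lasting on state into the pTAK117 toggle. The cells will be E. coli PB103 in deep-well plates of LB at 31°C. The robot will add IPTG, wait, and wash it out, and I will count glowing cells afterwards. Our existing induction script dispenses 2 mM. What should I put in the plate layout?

Most people would keep the script's 2 mM and shorten the wait. But that dose, fine for continuous induction, misses brief pulses, so my answer could be over twice too long. With 10 mM, I can expect around a third to a half of cells to remember 30 minutes. So my rows will be 2, 5, 10 and 20 mM, and my columns 15, 30 and 60 minutes. I will wash twice, allow three hours' regrowth, and count against uninduced wells. On Friday, every minimum I quote will come with its dose and switched fraction.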